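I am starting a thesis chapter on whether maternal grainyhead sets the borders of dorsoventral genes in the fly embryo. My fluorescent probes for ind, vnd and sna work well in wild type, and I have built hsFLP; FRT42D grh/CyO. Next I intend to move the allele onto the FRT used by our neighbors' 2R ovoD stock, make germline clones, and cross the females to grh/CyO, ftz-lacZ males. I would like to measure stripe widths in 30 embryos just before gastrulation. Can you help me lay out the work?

Keep your allele on FRT42D. Even with matching FRT sites, grh is lethal over the common 2R ovoD chromosome, and extra vials will not supply the missing females. The likely explanation is an ovoD insertion in grh, although the evidence is genetic and the site is unmapped. To see the problem yourself, cross the balanced stocks without heat shock and look for the third of adults that should have straight wings.

Mark the clones with GFP as follows.

1. Mate your virgins to FRT42D ubi-GFP males.
2. Heat-shock the larvae on two consecutive days, starting with one to two hours at 37°C.
3. Keep the hsFLP/+; FRT42D grh/FRT42D ubi-GFP virgins.
4. Cage some with wild-type males for maternal loss alone, and others with your heterozygous males. Neither kind of father should carry GFP.
5. Before fixing, hand-pick the GFP-negative embryos, using GFP and non-GFP stocks as references. Only homozygous mutant clones make eggs without GFP. Mothers that were never heated should produce essentially none.
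6. Hybridize all your probes together to make the most of each embryo.

Nonrecombinant germlines keep laying, so run a pilot to measure the workload. Divide your target by the GFP-negative fraction and then by the fraction recovered at the right stage. If those were 0.05 and 0.25, for example, you would screen 2,400 embryos to get 30.

Do not assume that embryos without lacZ stripes are zygotic nulls. Half should inherit the balancer, but very few may stain when maternal Grh is absent, perhaps because ftz expression needs it. That could double your apparent number of nulls. If well under half stain, validate a different marker or report the zygotic genotype as unknown.

Compare tightly matched stages and show the full spread of widths, since ind may range from thin to almost absent. Repeat with deficiency-carrying fathers and an independent maternal allele, because changing fathers alone cannot exclude a linked maternal-effect mutation.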